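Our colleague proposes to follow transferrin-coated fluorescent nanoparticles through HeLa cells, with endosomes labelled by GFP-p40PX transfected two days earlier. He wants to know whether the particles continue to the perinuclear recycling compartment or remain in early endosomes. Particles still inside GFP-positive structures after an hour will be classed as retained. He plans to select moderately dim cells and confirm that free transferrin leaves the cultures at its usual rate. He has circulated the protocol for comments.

My concern is that the label could produce the retention he hopes to measure. In Balb 3T3 fibroblasts, about two days of p40phox PX expression eliminates the central recycling compartment. Rab11a spreads into peripheral puncta, and even free transferrin collects in enlarged probe-positive endosomes. This requires PI3P binding. I suspect the probe occupies lipid that other proteins need in order to assemble the compartment, though that is my interpretation.

I would not presume the same outcome in HeLa cells, but his checks would miss it. Affected fibroblasts release transferrin at the normal rate, and the dimmer ones still lose their central transferrin receptor. He could pass both checks and blame the particles for a fault in the cells.

I recommend one experiment before any particles are added.

First, he should transfect GFP-p40PX exactly as planned, with parallel dishes receiving GFP alone and the R57Q mutant, which does not bind PI3P. Untransfected cells in the probe dish supply the third control.

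Second, he should load free labelled transferrin for 45 minutes, then fix and stain Rab11a. The free protein is the right cargo here because the particles' route is the very thing in question.

Third, he should take confocal stacks of a few dozen cells in each group, making sure to include the dim cells he means to track. For each marker he should record whether there is a central cluster, either alongside the nucleus or underneath it. This comparison matters more than anything else in the validation.

If clusters are missing more often with the probe, he can try an overnight transfection or less plasmid, and repeat the imaging to learn whether either is gentle enough.

I would approve live tracking under any condition that looks like the controls. Without one, he should give the particles to probe-free cells, fix a time series, and score them against endogenous EEA1 and Rab11a.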